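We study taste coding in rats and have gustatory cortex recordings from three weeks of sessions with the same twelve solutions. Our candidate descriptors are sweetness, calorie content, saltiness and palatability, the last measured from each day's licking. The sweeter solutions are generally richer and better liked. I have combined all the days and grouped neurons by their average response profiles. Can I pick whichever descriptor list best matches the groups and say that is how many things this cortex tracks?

Treat that number as conservative. Sweetness, calories and palatability are correlated, and liking varies between days, so distinct groups may merge and a short list may win. Set the number separately by regression, accepting descriptors while each explains at least 5% more of the responses. Then assign neurons to their nearest descriptor by cosine similarity, score each list against your clusters with adjusted mutual information, and report the best at every length. The shortfall in rats is uncertain, so simulate known descriptors with your correlations, noise and daily variation, and count those recovered.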